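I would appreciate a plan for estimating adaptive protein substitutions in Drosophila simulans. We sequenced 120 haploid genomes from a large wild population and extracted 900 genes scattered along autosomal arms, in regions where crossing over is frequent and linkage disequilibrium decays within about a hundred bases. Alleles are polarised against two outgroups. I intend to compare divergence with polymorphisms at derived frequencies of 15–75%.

Your window is a reasonable choice. It becomes misleading in non-recombining sequence, where a sweep drags linked, weakly deleterious mutations to fixation. There, excluding high-frequency variants hides the relaxed constraint and inflates the estimate. Your genes recombine frequently, so beneficial alleles readily separate from harmful neighbours. You can run the ordinary McDonald–Kreitman analysis.

1. Count non-synonymous and synonymous substitutions on your lineage, kA and kS, correcting for multiple hits.
2. At the same sites, count non-synonymous and synonymous polymorphisms at 15–75%, giving PA and PS.
3. Calculate a = kA − kS × PA/(PS + 1), and divide by kA for the adaptive fraction.
4. Bootstrap over genes for a confidence interval, and report the four counts alongside it.

The lower cutoff removes many deleterious variants that will never fix. The upper one limits the influence of beneficial alleles nearing fixation and of wrongly assigned ancestral states. Mention the usual caveat that mildly deleterious variants remaining above 15% can make the result somewhat low.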